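To count retinal ganglion cells, embryologists traditionally stain for neurofilament-M or RA4. In the young chick retina, both also appear transiently in precursors of every other class of neuron. The tally is too large, and even cell position cannot sort out the impostors, since some migrate the same way.

Immunologists counting macrophages from the resting mouse abdomen meet something similar with CD115. Apparent dendritic cells have it as well, and get entered in the wrong column. In both fields, a molecule typical of one cell has been mistaken for its private property.

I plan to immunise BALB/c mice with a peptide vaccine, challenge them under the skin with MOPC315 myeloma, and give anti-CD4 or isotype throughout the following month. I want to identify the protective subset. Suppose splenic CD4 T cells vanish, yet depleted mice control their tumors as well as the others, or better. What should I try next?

I would have defined the affected cells by a single molecule without asking who else has it. Whatever shares that molecule shares the treatment, just as the precursors and dendritic cells share a stain. The additional cell in my mice is the myeloma. Holding it back would compensate for removing protective T cells, and I might abandon the right subset. More antibody could deepen the confusion. And while a better staining panel rescues a count, it cannot undo an effect on growth.

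The antibody may be treating the tumor. On slender evidence, MOPC315 expresses CD4, and anti-CD4 slows it, probably directly. I would record the subset's role as undetermined and stain the challenge cells with the depleting clone. Better still, I'll do that before starting, including tumor from untreated mice with host lymphocytes excluded. If it stains, I'll make a CD4-knockout line and check that it grows normally, remains controllable by vaccination and shows no direct response to antibody. Only then will I use depletion to test the subset.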